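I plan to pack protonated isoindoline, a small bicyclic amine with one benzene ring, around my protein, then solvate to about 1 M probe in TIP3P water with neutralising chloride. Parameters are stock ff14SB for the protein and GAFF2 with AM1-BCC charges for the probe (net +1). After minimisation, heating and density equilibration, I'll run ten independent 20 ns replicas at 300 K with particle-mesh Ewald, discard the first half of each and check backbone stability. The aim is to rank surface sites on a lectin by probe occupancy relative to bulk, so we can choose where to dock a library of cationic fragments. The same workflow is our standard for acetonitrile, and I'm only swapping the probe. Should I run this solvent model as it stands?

Occupancy relative to bulk is meaningful only if the probe exchanges with a well-mixed solution. Acetonitrile is small, neutral and water-miscible, whereas the replacement makes the solvent a molar aromatic salt.

Initial packing could bias occupancy, but a diffusion coefficient near 1 nm²/ns gives about 8 nm of displacement during the discarded 10 ns. That suffices to disperse free probes, provided they do not stick together.

Their positive charge might seem to guarantee this. However, neutralisation adds about 1 M chloride, giving a nominal screening length of 0.3 nm against a mean probe spacing of 1.2 nm. Long-range repulsion is therefore largely screened. The benzene rings can stack with their ammonium groups pointing apart, and chloride can bridge those groups. Whether this produces transient pairs or large aggregates depends on the balance among GAFF2, the chloride parameters and TIP3P, which experience with acetonitrile has never tested. Even high solubility of the real salt would not establish that the model stays dissolved.

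Aggregation would corrupt both terms of the ratio. It would deplete the free probe, while a cluster touching the lectin would register as a strong site and could reorder the ranking. Starting with probes packed around the protein would encourage this. The backbone could remain stable throughout, and all ten replicas could agree because they share the same parameters. Aggregation is not certain, but none of the planned checks excludes it.

The model should therefore not go into production untested. First simulate a protein-free box of 1 M probe and chloride for about 100 ns, examining cluster sizes and probe–probe and probe–chloride radial distributions. Launch the lectin replicas only once that solution stays dispersed, lowering the concentration and retesting if persistent clusters form.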